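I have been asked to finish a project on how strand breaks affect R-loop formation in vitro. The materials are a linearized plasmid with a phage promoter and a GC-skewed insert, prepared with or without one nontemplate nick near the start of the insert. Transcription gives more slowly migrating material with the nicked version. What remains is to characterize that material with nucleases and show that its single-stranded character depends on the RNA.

RNase H erases S1 sensitivity only if the DNA strands reunite. A strand displaced from a nick can instead fold on itself, probably as hairpins, so digesting the RNA may uncover roughly 100–200 nucleotides of template. I should be ready for more cutting.

I will predict the flap's folding, verify near-complete nicking, and pick an S1 dose that barely touches nicked, untranscribed DNA. Both templates, transcribed and untranscribed, will get no enzyme, S1, RNase H, or both. Above all, the two enzymes must go in together, because nobody knows how long the gaps last.

With length L, nick position n from the upstream end, and hybrid length h, I expect a sharp band at n and a smear near L − n − h on a native gel. These should be strong only in the nicked, transcribed double digest, with much DNA still whole.

I will judge hybrid removal separately by loss of the S9.6 supershift. The evidence for this behavior is narrow, and my flap may simply reanneal if it folds poorly.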